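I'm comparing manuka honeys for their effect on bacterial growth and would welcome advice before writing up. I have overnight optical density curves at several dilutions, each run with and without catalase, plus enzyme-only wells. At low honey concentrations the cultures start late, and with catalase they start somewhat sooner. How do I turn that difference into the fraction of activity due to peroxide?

These curves arise because dilute manuka mainly prolongs lag, and catalase can relieve inhibition by its methylglyoxal (MGO) as well as its peroxide. Your difference may therefore overstate peroxide. Rerun for 24 hours alongside identically diluted, MGO-matched artificial honey, with and without catalase. Measure each delay, relative to corresponding broth controls, in reaching 10% of untreated maximum blank-corrected density. If catalase removes P hours from honey's delay D, and R hours from the MGO control's, the peroxide fraction is roughly (P − R)/D to P/D. This adjustment is unvalidated, so check it by measuring peroxide directly.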